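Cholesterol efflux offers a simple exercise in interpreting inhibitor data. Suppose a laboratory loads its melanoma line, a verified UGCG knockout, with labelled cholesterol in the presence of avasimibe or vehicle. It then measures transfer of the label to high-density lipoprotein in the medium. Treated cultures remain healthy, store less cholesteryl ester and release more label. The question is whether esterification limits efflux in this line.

Analyse this as an ordinary inhibitor experiment, comparing treated cultures with their vehicle controls. For each well, divide the label in the medium by the total in medium and cells. Subtract the corresponding fraction from wells without lipoprotein, then estimate the treatment difference across independent experiments. Present ester depletion and viability alongside it, since leaking cells also release label.

Avasimibe requires more care in cells that possess glucosylceramide synthase. It can suppress that enzyme, as it does in activated human CD4+ T cells, lowering plasma membrane hexosylceramide and raising ceramide. In such cells, both lipids should be measured and the phenotype compared with pactimibe and eliglustat before esterification is credited.

UGCG, however, is the gene encoding that synthase. Both the treated and control cultures already lack it, so the drug cannot act by reducing its activity. An eliglustat arm would have no target and is unnecessary. Greater efflux accompanied by ester depletion therefore supports the usual interpretation, within the normal limits of inhibitor evidence: esterification holds back cholesterol that this line could otherwise export.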